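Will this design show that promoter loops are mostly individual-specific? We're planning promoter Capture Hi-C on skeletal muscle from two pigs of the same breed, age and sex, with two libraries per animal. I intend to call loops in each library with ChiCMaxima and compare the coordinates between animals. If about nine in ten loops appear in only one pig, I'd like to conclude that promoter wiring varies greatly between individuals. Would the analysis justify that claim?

First compare the two libraries from the same pig, allowing calls for the same bait to match within 20 kb. Your planned comparison alone cannot support the claim. In mouse and human, good replicates often put peaks on nearby fragments, and ChiCMaxima's exact agreement is under 10%. You could therefore see nine in ten loops differ with no biological difference at all. Treat that as a risk to check in pig muscle, particularly since results are not uniform between labs.

1. For every call, record the distance to the closest call for that bait in the other library from that animal.
2. Work out agreement for identical fragments, within 2.5 kb and within 20 kb. Use fragment IDs for the first figure, because ChiCMaxima counts adjacent fragments as zero distance.
3. Repeat with a second caller if you can. Expect roughly 20% exact agreement from CHiCAGO or 50% from GOTHiC. More agreement need not mean better loops, as GOTHiC's calls can overlap active chromatin least.
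4. Shuffle one library's calls, preserving the number per bait and the distribution of distances from baits, and match again. This shows how many partners a wider window supplies by accident.
5. Among calls with no exact match, compare the share that gains a partner. If it is much higher in the real data, choose the smallest tolerance that captures most of the gain. If it is similar, keep exact matching.
6. For each pig, retain calls supported in both libraries under that rule. Report exact and tolerant agreement, and use fragment-level evidence for any claim about enhancers a few kilobases apart.

Even with a tolerance, half or more of ChiCMaxima's calls can remain unmatched between replicates, so the leftovers are not automatically specific to an animal. Apply the same rule to pairs of libraries within and between pigs, and report a difference between these two animals only if agreement between them is clearly lower than agreement within each.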